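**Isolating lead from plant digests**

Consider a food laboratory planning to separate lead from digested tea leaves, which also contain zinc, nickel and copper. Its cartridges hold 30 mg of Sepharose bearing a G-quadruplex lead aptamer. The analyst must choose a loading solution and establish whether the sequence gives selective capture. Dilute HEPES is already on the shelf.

The loading medium determines whether recovery says anything about recognition. In dilute HEPES, lead remains on control DNA as well as on the aptamer. Even some salines that remove competing metals have this fault.

Use 5 mM MgCl₂ at pH 6.0 with no other buffer or salt. Control binding in clean solution is then low, conceivably through magnesium taking up nonspecific sites. With all three solutions at 4 °C, pass 5 mL of medium, 1 mL of digest adjusted to that medium, and a wash of five 1 mL portions. Then apply three 250 µL portions of 1 mM EDTA, pH 6.0, at room temperature, letting each stand for seven minutes. Copper is collected with the lead.

A leaf digest need not behave like a standard. Add 30 ng each of lead, zinc and nickel, and analyse every fraction from aptamer and poly-T cartridges alongside unspiked runs. Accept the method for tea when the aptamer yields about 70–80% of the added lead, and zinc, nickel and control lead each fall below about 15%.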